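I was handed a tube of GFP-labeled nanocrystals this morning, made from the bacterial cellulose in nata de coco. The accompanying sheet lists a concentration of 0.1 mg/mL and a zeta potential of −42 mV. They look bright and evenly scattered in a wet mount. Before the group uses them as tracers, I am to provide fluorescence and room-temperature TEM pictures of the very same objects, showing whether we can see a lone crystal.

Electrons will damage the label, so fluorescence comes first. GFP needs moisture and TEM needs dryness, which puts evaporation right between my two pictures. That will pull the crystals out of place and into clumps. The zeta potential only reassures me about the suspension, and reference beads cannot track crystals that each go their own way.

I therefore need them held still from the outset. Gelatin at 1% should do that while keeping them fluorescent and visible to the TEM.

I'll dilute fiftyfold to 0.002 mg/mL, add the same mass of 2% gelatin, and give it 15 minutes at 45 °C. When it reaches room temperature, I'll settle 5 µL on a Formvar/carbon finder grid for 2 minutes, blot, and immediately photograph spots and landmarks. Then it dries and goes into the TEM, unwashed and unstained.

This isn't thoroughly validated, so I want matching constellations of neighbors before calling anything a lone crystal. I'll check plain gelatin for background and take sizes from a separate negative-stain grid without gelatin.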